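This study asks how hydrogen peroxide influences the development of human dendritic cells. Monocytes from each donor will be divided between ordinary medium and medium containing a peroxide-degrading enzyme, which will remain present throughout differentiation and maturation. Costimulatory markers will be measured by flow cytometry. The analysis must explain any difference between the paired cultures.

Measure medium H₂O₂ and intracellular oxidants as separate outcomes, and interpret marker changes only after a reversal test. Prolonged scavenging can lower the former while raising the latter's signal, possibly through increased cellular production, although evidence is limited. Calculate each donor's treated/untreated ratio of background-subtracted median CellROX fluorescence. Then culture both arms with vehicle or an intracellular oxidant suppressor, such as MitoQ, titrated to reduce fluorescence while preserving viability. Reversal of the enzyme's effect will implicate increased intracellular oxidants, whereas mimicry or enhancement will favor oxidant loss.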